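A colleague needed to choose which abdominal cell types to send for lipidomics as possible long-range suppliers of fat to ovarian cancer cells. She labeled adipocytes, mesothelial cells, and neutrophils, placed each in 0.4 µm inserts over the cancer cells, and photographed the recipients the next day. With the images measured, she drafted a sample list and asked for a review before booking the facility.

Most people would rank the donors by recipient brightness and drop the negatives. That ranking favors cells whose lipid fits through the pores. Adipocytes release abundant fatty acids that can cross, so a controlled positive stands. A donor exporting large vesicles or droplets, however, could be wrongly discarded.

Before shortening the list, she should pair each insert with unfiltered conditioned medium. This means incubating washed, labeled donors in dye-free medium for a day, clearing cells at 300 × g for five minutes, and preserving floating lipid. She should inspect for remaining donors, especially buoyant adipocytes. Recipients in 24-well plates then get about 500 µL of this medium, freshly collected, and are imaged at 6 and 24 hours against final-wash controls.

Any donor whose medium delivers internalized label belongs on the list, whatever its insert showed. If filtering the same medium at 0.4 µm removes activity, filtered lipidomics samples could lose the relevant material too. Large carriers would remain a tentative explanation until she excludes probe adsorption and images the particles.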